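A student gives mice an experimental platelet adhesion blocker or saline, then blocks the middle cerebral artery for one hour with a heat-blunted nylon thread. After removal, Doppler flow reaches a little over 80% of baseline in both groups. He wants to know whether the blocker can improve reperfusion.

Would adding mice, the usual first move, settle it? It probably would not. Removing bare thread restores most flow unaided, leaving little benefit to detect.

What should he change? He should give each blunted thread about 5 µg of platelet-activating fibrillar collagen through repeated dipping in a 1 mg/ml suspension, followed by air-drying.

How will he know it worked? Saline mice should stay well below baseline, perhaps around a third, providing a deficit to treat. That figure is uncertain, so he should compare coated with bare threads before retesting the blocker.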